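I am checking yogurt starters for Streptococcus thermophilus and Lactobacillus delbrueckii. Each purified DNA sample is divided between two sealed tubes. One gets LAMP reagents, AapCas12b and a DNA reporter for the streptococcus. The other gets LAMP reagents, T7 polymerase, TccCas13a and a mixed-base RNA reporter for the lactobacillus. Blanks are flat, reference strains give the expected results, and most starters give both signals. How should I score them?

AapCas12b that has found its target can cut mixed-base RNA reporters as well as DNA ones, provided they are in the same liquid. In a shared reaction, that can make the Cas12b target look like two targets, although labs have had mixed results on this.

Your samples are divided between sealed tubes, so AapCas12b never meets the RNA reporter. The problem cannot arise, and you can keep your enzymes and reporters and score the results normally.

Subtract the matching no-template background from each reading, and apply the positive threshold established for that assay. Accept a run when its blanks are negative and its reference strains behave as expected. Call the streptococcus from the Cas12b tube and the lactobacillus from the Cas13a tube, repeating any borderline readings. A starter with both signals contains DNA from both species, which is what you would expect for yogurt.

Should you ever combine the reactions, check then whether abundant streptococcus target alone raises the RNA channel. Your present layout needs no such extra work.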